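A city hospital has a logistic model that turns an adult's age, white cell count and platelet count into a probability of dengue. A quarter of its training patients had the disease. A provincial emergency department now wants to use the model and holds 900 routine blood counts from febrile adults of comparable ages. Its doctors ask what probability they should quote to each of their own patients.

Think of each record as arising in two stages. A patient has dengue with a probability equal to the site's prevalence. Their measurements x then come from a distribution f₁ if they have dengue, or f₀ otherwise.

With training prevalence t = 0.25, Bayes' rule gives the model's prediction p:

p/(1 − p) = [f₁(x)/f₀(x)] × t/(1 − t).

If both distributions carry over, the provincial probability q obeys the same equation with local prevalence π. Divide the equations and take logarithms, writing logit for log odds:

logit(q) = logit(p) + logit(π) − logit(t).

Now we need π. If cases average a score of a and non-cases b, the overall mean is m = πa + (1 − π)b. This suggests π = (m − b)/(a − b), apparently without any local diagnoses.

However, suppose a different analyser or mix of fevers moves all scores by δ. The estimate moves by δ/(a − b). With a gap of 0.25, a shift of only 0.02 imitates eight percentage points of prevalence. Confusion-matrix inversion has this structure, and expectation-maximisation relies on the same unchanged distributions. This probably explains why both can overshoot substantially between similar-looking dengue populations. Using m itself avoids amplification but pulls towards t, so it offers only an interim guess.

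Hence π must come from confirmed diagnoses:

1. Test random or consecutive eligible patients within the training ages, regardless of score.
2. Size that sample from the binomial 95% margin, d = 1.96√[π(1 − π)/n]. Rearranging gives n = 3.84π(1 − π)/d², or roughly 400 for five points.
3. Insert the positive fraction into the adjustment, and refresh it seasonally.
4. Because the adjustment also assumes unchanged distributions, compare calibration and deviance before and after on held-out confirmed patients. If needed, refit the intercept and slope on logit(p).
5. Select the decision threshold locally.

The algebra does not fix the sign of δ, and evidence outside Southeast Asia is thin. Your confirmed sample provides the check.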